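# An E4.5 inner cell mass aggregated with its endoderm facing outward forms an abnormal blastocyst

When you aggregate an intact mouse E4.5 inner cell mass (ICM) with one 8-cell embryo, you might expect the cells to sort themselves from any starting position. They do not. With the epiblast touching the host, the donor's primitive endoderm stays on the surface, where trophectoderm belongs. With the endoderm touching the host, about nine in ten aggregates form morphologically normal blastocysts.

Implantation will not warn you of the problem. About three in ten transferred embryos implant in either orientation, but those with outward-facing endoderm fail to reach term, while nearly all of the others that implant become fetuses. When and why the losses occur in the uterus isn't established.

The outward-facing endoderm layer is the reason the blastocyst forms abnormally. Turn it inward and normal blastocysts form, as they do with E4.5 ICMs made only of epiblast. Whether endoderm polarity blocks the trophectoderm or a single host simply struggles to enclose the ICM is unresolved, but the advice is the same either way.

Place the endoderm face of each ICM against the blastomeres. Use donors with a live endoderm reporter, such as Pdgfra-H2B-GFP, and position each pair under a fluorescence stereomicroscope. Random pairing can yield mid-gestation chimaeras, but implantation is lower than with E3.5 donors.

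If you do not need a late ICM, use E3.5 donors. With normal hosts, the usual unoriented pairing is still right at this stage. These aggregates reliably form blastocysts, and about three in ten transferred embryos become fetuses or newborns.

If you need late epiblast without donor endoderm, culture the donors for 72 hours from the 8-cell stage in 500 nM PD0325901 and 100 nM PD173074. Their epiblast-only ICMs reliably give morphologically normal blastocysts with host-derived endoderm. Expect roughly 40% fewer cells than in correctly oriented intact aggregates. Development to term by this route isn't established.

The orientation effect is known to hold for a single 8-cell host and an intact Pdgfra-H2B-GFP ICM from an E3.5 blastocyst cultured for 24 hours, to about 110 cells. The outcome isn't established for freshly flushed E4.5 donors, intermediate stages, sideways contact, two hosts, injection, dissociated cells, or other strains and species, so do not assume these escape the problem.

If your setup differs, culture about ten aggregates in each orientation for 48 hours, then look for surface endoderm and gaps in the CDX2-positive trophectoderm. If both orientations succeed, confirm development to term before dropping the orienting step. If both fail, check donor stage, host quality and whether the ICMs rolled. If only those with outward-facing endoderm fail, orient every ICM with its endoderm against the host.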